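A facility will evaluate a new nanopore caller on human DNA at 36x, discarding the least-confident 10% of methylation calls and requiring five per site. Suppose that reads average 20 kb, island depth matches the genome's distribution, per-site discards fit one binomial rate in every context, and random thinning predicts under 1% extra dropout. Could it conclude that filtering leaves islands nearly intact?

A demand for clear signals can eliminate a particular kind of true case, as when selecting beads that trace tidy circles excludes working molecular motors with blurred tracks. Some nanopore pipelines lose about 10% of island sites at this depth, apparently mainly unmethylated ones, probably through recurring ambiguity at those positions. Mean coverage then gives false reassurance.

Such losses require failures to cluster at particular sites. Here the discards are binomial at a common rate, islands included, so they cluster no more than chance allows. That is the condition under which random thinning is adequate. The facility can accept its calculation and report that filtering costs under 1% of island sites with this caller.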